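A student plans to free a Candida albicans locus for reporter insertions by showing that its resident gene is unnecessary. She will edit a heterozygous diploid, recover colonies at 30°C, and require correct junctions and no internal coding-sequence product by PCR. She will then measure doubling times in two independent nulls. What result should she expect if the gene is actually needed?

A surviving wild-type copy is the familiar concern, but the internal PCR addresses that. Less obviously, the alteration is assessed only after many generations. A severe burden leaves the field to rare variants that bypass it. Thus bacteria deprived of a mutation needed to use a nutrient can still grow on it, probably because compensating mutants arise in preculture.

She may therefore get no nulls, or she may get two convincing ones. Independent Candida nulls can share chromosome-scale loss of heterozygosity, possibly because nothing else survives. Their existence would not prove the gene unnecessary, and their doubling times could reflect newly homozygous variants.

She should sequence both nulls, the immediate parent and identically made control edits, then plot allele fractions along each chromosome. Shifts from 0.5 to 0 or 1 expose the loss even when depth is normal. She should call the gene dispensable only if nulls keep parental heterozygosity without other suspect changes.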